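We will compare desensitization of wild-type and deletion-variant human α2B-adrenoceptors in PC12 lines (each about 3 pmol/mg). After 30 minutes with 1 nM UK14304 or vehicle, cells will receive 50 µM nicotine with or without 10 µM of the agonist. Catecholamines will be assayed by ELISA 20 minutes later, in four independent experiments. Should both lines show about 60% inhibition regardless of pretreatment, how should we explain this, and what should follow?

Desensitization by receptor kinases depends on agonist occupancy. UK14304 binds α2B receptors with an affinity of roughly tens to hundreds of nanomolar, so 1 nM will occupy a few percent at most. At 3 pmol/mg, that may produce some signalling, but nearly all receptors will escape phosphorylation, and spare receptors will cover any small loss. The 10 µM challenge is near saturation and lasts 20 minutes, so it will itself provide a much stronger desensitizing stimulus to both vehicle and pretreated cells.

Partial agonism by UK14304 would distort the comparison if it activated one receptor poorly. Here both lines receive the same drug at matched expression and give the same substantial inhibition, so it is adequate for the readout. The weakness is the pretreatment concentration.

Equal inhibition of about 60% will therefore mean that both receptors inhibit nicotine-evoked release and that pretreatment was probably too weak to desensitize either. Without desensitization of wild type, it cannot show whether the deletion alters that process. We will repeat the experiment with pretreatments spanning roughly 0.1–10 µM, wash out the agonist, and measure inhibition over a range of challenge concentrations during a release period of a few minutes. The variant will be compared under conditions that give wild type a clear rightward shift or reduced maximum, using lower-expressing lines if receptor reserve still masks the change.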